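Why might ideal conditions make a poor test? Expansin, which loosens plant walls, boosts a cellulose-grafting enzyme above and below its optimum pH, yet may add nothing at the optimum itself. Possibly the enzyme needs no help there.

Stimulating spinal astrocytes heightens touch sensitivity in male rats dosed awake, but can fail in those dosed under anesthesia, probably for want of early touch and movement. Both effects can vanish under one test condition, perhaps because it lacks a demand or cue that they need.

**Exercise**

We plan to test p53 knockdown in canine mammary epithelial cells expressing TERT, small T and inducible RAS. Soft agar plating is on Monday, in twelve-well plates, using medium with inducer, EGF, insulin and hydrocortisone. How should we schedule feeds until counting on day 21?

**Solution**

The calendar assumes unbroken abundance, which can leave a stress response idle. Full medium matches the optimum pH or the sleeping rat, and p53 is the factor liable to be underrated.

In the equivalent human cells, continuous EGF, insulin and hydrocortisone can let controls form colonies and conceal p53 loss, which an initial withdrawal reveals. Dog cells may differ, so schedule a pilot with both lines.

Keep one set supplemented throughout. Wash the other and plate it on Monday with inducer, omitting the three supplements from agar and overlay. Restore them on Thursday, then give complete medium and inducer every two to three days. Adopt the delay if it leaves few control colonies but many knockdown colonies.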